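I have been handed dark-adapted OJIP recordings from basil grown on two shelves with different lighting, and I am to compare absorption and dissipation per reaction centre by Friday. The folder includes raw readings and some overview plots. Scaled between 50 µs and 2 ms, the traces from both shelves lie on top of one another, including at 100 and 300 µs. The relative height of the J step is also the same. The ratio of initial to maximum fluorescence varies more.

I will run the standard JIP-test, because the matching early curves and J steps show that it gives a fair comparison here.

My concern with two growth lights would normally be unequal connectivity. Excitation passing from closed to open centres depresses the initial slope, and if one group shares more, its fluxes are underestimated more. Multiplying each trace's fluxes by 1 + C, with C its curvature constant, addresses that. But C is fixed by the scaled readings at 100 and 300 µs and by VJ, and all three match. I would only be multiplying both shelves by the same number.

So I need VJ = (FJ − F50)/(Fm − F50), M0 = 4(F300 − F50)/(Fm − F50) and φ = 1 − F50/Fm. These give TR/RC = M0/VJ, ABS/RC = (TR/RC)/φ and DI/RC = ABS/RC − TR/RC.

Trapping should match, so any difference in absorption or dissipation will come through φ. I will use one value per plant and label the fluxes as standard estimates, whose absolute size assumes independent units.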